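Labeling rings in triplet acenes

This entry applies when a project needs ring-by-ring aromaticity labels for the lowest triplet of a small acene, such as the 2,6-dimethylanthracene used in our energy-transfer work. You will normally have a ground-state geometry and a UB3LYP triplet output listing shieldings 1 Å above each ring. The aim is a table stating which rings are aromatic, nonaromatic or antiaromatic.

1. Recalculate NICS(1)zz = −σzz using triplet-optimized CASSCF-GIAO with every valence π electron and orbital active. UB3LYP runs approximately 10–30 ppm higher, so nonaromatic rings can appear antiaromatic.
2. Do this even when ⟨S²⟩ is near 2, because the bias persists without spin contamination.
3. When CASSCF is too costly, repeat the job with UHF-GIAO, changing nothing else, because UHF usually deviates in the opposite direction.
4. Keep labels common to UHF and UB3LYP. Tabulate modest values of opposing sign together as probably nonaromatic, since neither sign is dependable alone.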